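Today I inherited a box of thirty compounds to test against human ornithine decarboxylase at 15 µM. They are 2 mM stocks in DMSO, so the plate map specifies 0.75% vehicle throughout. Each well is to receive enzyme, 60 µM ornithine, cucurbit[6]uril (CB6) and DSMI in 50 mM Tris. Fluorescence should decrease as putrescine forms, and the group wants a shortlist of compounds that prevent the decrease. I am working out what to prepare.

I should hold DMSO to about 0.005% or less wherever I measure fluorescence, which means redrawing the plate map. DMSO binds CB6 weakly, but at roughly 100 mM it will crowd out micromolar DSMI. The fraction of signal left is approximately 1/(1 + DMSO%/0.056), which is under a tenth here. Active and inhibited reactions would both look dim and flat, however carefully I matched the vehicle.

1. I will establish my own limit, since the evidence behind these numbers is slim and conditions matter. I will titrate zero to 0.75% DMSO against the complex and against DSMI alone, which should be unaffected. At each level, the window is the fluorescence without putrescine minus that with saturating putrescine.

2. I will use 10 mM Tris, including in that titration, if it holds the pH. Dilute buffer enlarges the window but does not stop the competition.

3. I will make aqueous stocks wherever powder and solubility allow, and follow those reactions continuously. Stronger DMSO stocks are unrealistic, as I would need 300 mM.

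4. For everything else, I will run reporter-free reactions, dilute timed aliquots into CB6/DSMI and read at once. With a 0.005% limit, the minimum dilution is 0.75/0.005, or 150-fold.

5. That leaves no more than 0.4 µM putrescine. I will use standards with matching substrate and solvent to settle the ornithine level, enzyme amount and incubation time, remembering that extra ornithine masks competitive inhibitors. If the product is too faint, I will try derivatising it with the fluorogenic reagent DAB.

6. I will confirm that enzyme-free vehicle wells are almost as bright as solvent-free ones and drop similarly when spiked with putrescine. Each compound also gets an enzyme-free well, since it might bind CB6. The enzyme's own DMSO tolerance needs a separate check.

Once those controls pass, I can shortlist compounds whose readings stay high while the vehicle reaction falls. Anything dark from the start gets investigated for reporter interference.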